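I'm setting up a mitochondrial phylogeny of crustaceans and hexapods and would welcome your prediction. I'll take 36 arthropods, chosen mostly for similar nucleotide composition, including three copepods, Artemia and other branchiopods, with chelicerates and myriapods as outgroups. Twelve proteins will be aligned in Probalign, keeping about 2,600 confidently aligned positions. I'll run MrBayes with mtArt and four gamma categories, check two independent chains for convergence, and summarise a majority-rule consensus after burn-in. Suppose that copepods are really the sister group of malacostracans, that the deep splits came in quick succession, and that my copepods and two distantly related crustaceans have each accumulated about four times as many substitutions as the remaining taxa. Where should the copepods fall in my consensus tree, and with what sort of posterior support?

The mtArt model with gamma rates lets sites evolve at different speeds, but gives them all the same amino acid preferences. Real mitochondrial sites often tolerate only a few residues, so fast lineages independently reach the same ones more often than the model expects. It then reads that excess as shared ancestry.

Here that matters. Rapid deep splits leave few changes uniting copepods with malacostracans, while fourfold longer branches provide many convergent matches. Similar nucleotide composition and careful alignment don't remove this imbalance.

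I would expect the copepods to cluster with one or both of the other fast crustaceans, away from their true sister group, and possibly be drawn towards the outgroups. With 2,600 positions, that false grouping could well receive a posterior of 0.95 or more, although the exact placement and support aren't predictable. Agreement between chains only shows that they reached the same answer under that model.

Try a site-heterogeneous model such as CAT-GTR, and rerun without the other two long branches to see whether the copepods move.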